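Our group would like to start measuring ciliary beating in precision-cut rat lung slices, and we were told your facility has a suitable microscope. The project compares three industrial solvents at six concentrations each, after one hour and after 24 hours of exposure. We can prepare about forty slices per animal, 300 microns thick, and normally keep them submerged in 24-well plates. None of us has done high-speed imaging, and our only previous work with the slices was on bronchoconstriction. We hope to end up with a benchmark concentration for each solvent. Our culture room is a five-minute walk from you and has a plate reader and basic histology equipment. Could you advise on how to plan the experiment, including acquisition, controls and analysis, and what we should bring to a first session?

Start with a one-rat pilot to establish imaging and concentration ranges, then plan on five or six animals, treating animal as the replicate. Eighteen treatments in duplicate use 36 slices, leaving too few controls, so run one slice per treatment per animal with generous controls and spares, or duplicate two solvents at a time.

Choose slices with open, agarose-free airways and visible beating, and rest them overnight. Expose them in sealed glass vials with consistent, adequate air headspace, because solvents evaporate, cross between wells and can attack polystyrene. Measure actual concentrations if possible. Include sealed vehicle controls, about 0.01% benzalkonium chloride as a positive control, and a fixed slice for background noise.

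Film the same airway at baseline, one hour and 24 hours, staggering dosing and renewing solution after opening. Allow ten minutes at 37°C, then record five fields at 20x or 40x, around 200 frames per second for three seconds. Finish with an ATP or WST-1 assay on each filmed slice to distinguish slowing from death, since dead tissue may still give a plausible frequency and moving area. Where LDH release or histology corroborates low viability, report the slice as cytotoxic and fit neither of its 24-hour readouts. This rule is unvalidated in slices, so set the cutoff against pilot airway histology at both times.

In surviving slices, extract frequency by Fourier analysis where beating is visible, and report moving area too, so that stopped cilia count. Normalise to baseline and vehicle, then fit in PROAST or BMDS, reporting confidence limits for a predefined response, such as 10% slowing if control variability allows. If too few concentrations remain, report the highest no-effect and lowest effect concentrations.

For the first session, bring six untreated slices in a warm insulated box, HEPES-buffered medium, glass-bottomed dishes, a slice anchor, pipettes, the positive control and a portable drive. Send the solvent safety sheets beforehand.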